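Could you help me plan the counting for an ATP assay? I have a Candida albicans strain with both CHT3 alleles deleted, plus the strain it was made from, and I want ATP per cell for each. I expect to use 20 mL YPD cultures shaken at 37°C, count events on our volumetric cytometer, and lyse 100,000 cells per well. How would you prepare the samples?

The most important change is to establish how many cells each event contains. Without Cht3, mothers and daughters stay attached in YPD broth. If a particle averages m cells, your count will be about m-fold too low and your ATP per cell correspondingly too high. Cooling the broth to 30°C will not solve this, and at 37°C the clusters last into stationary phase.

1. **Look at both strains.** Under the microscope, score a few hundred particles of each. Divide total cell bodies by total particles to get m.

2. **If the mutant clusters, try Winge agar first.** It shows no evident separation defect on this medium at 30°C. Make plates with 0.3% yeast extract, 0.2% glucose and 2% agar, all w/v. Grow both strains at 30°C for 24 hours, then restreak onto fresh plates for another 14 hours.

3. **Collect, wash and resuspend in PBS.** Copy the whole preparation before adjusting anything. The growth conditions probably keep the defect from appearing, but no single ingredient can be credited. Do not add a broth subculture or use liquid Winge, which is used to induce filaments.

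4. **Include a clustering control.** In parallel, grow both strains in YPD broth at 30°C. Wash all four samples identically and have someone code the tubes before you score them. The broth-grown mutant should cluster. If it doesn't, check the strain and your scoring.

5. **Let the scores decide.** If the plate-grown strains match in cells per particle, count them, load your wells directly from the PBS suspensions and describe the results as those of plate-grown cells. If the mutant still has more, multiply each event count by that strain's measured m. In that case, divide ATP by the corrected cell number, and report both m values so that nobody takes equal event counts for equal inputs.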